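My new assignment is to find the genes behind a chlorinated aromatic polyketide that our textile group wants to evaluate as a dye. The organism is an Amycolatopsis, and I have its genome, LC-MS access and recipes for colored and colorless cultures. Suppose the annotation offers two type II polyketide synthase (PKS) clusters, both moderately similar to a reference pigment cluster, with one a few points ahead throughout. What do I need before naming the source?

I need more than those few points. In Streptomyces sp. CA-256286, the cluster that makes griseusin is the poorer match on every reference gene, and the cluster for its chemical cousin auricin appears among the top hits of the other candidate only. That knowledge comes from a different genus, but it is enough for me to leave both of mine on the list.

The chlorine is my dye's distinctive decoration, so I'll try following that first. I'll take characterized halogenases that act on aromatic polyketides and run tblastn against the entire genome. Then I'll inspect the neighborhood of the best hits for a ketosynthase, a chain length factor and an acyl carrier protein. If only one candidate has that full set plus the halogenase, my hypothesis is that it makes the dye from start to finish.

Should that be the runner-up, I'll be tempted to let the leader build the backbone and the runner-up chlorinate it. That kind of compromise is wrong for griseusin, where the weaker match builds the backbone itself. I'll start with one cluster.

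If LC-MS shows N-acetylcysteine adducts, I won't count them as decorations. They likely reflect routine detoxification by mycothiol, so finding mycothiol genes in either cluster shouldn't sway me.

Most of my effort belongs in the expression check, because labs don't all get the same results with this reasoning and I need an answer for my organism. I'll harvest matched colored and colorless cultures, quantify the dye, and run RT-qPCR with primers specific to each ketosynthase. If just one transcript goes up with the dye, that is my likely source.

For confirmation, I'll inactivate that cluster's chain length factor, look for dye loss under coloring conditions, and complement to see whether it returns. The halogenase search runs today, and the paired cultures go in tomorrow.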